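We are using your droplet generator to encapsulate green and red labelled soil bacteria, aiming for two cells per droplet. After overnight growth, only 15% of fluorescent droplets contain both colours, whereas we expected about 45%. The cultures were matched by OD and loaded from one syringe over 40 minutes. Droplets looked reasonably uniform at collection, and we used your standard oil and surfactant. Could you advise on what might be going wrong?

The most likely cause is that fewer viable cells are entering the droplets than the OD suggests. Your 45% is right for a mean of two cells with equal colours, whereas 15% corresponds to about 0.6. However, overnight growth can also hide a colour that was loaded correctly.

The quickest check is to image a few hundred droplets immediately after generation, from the start and end of the run, and again the next morning. Count empty, green-only, red-only and double droplets. You should initially see about 14%, 23%, 23% and 40%, respectively.

- If there are too many empties from the start, the concentration is low or the cells are clumped. OD converts poorly to cell number across soil isolates, so count each strain in a chamber and pass it through a 5 µm filter if cell size allows. Two cells per 50 µm droplet requires about 30 million cells per mL in total, after any on-chip dilution.
- If one colour dominates from the start, the ratio is off. Mix by cell count, using actively growing cultures, and confirm viability by plating.
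- If doubles are present initially but fall overnight, one strain is probably outgrowing or inhibiting the other, or failing to grow. Run each alone in droplets to distinguish these, then try a shorter incubation or fewer starting cells of the stronger strain.
- If empties increase during the run, cells are settling or sticking in the syringe. Stir gently, match the density with roughly 10 to 15% OptiPrep after checking tolerance, or reload every ten minutes.

Please also incubate the emulsion as a shallow layer with air above it, since fluorescent proteins need oxygen to mature, and check that droplet size is unchanged in the morning.

If you mainly need more mixed droplets, a mean of four cells gives about 76% doubles among occupied droplets, although starting ratios will vary. If you need exactly one of each, you will need to sort droplets after loading.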